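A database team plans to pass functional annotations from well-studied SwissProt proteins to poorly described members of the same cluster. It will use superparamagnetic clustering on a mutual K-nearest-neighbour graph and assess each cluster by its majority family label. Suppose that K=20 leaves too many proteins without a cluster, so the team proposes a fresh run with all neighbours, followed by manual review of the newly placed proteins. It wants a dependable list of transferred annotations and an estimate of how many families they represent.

**1. Would the proposed run and review give dependable annotations?**

No. Large fixed K loses accuracy on SwissProt, and a fresh run reopens every assignment, including those the team does not intend to review. For PDB sequences scored against SCOP, moving from K=20 to all neighbours adds a few percent in coverage and over a third in errors. Most of those errors affect previously clustered sequences, while about nine newcomers in ten are labelled correctly. The cause is unsettled, and SwissProt errors may divide differently. Attributing them would require separate scores for the shared, gained and lost proteins.

**2. How should the team reach more proteins?**

It should increase K in stages and keep what each stage assigns.

First, remove pairs with E above 0.1 and convert the others to distances d = −1/log10(E). At K=2, raise the temperature from 0.0001 to 2 in increments of 0.01. Use 20 spin states and 200 iterations per increment, continuing from the previous spin configuration, and join neighbours with spin correlation above 0.5.

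Next, identify the leaf clusters, those that melt without yielding two or more subclusters of at least three proteins. Freeze their assignments. Keep from each leaf only the protein whose distances to the other members have the lowest sum.

Cluster these representatives together with every unassigned protein at K=6. Repeat the extraction, freezing and replacement through K=20, K=64 and all neighbours. On SwissProt, this covers roughly 5–10% more sequences than fixed K=20, at an error rate about a sixth to a third lower.

**3. Can the number of leaves be reported as the number of families?**

Not directly. Majority-label scoring never penalises a divided family, so the good score could reflect small, pure fragments. The team should count the clusters spanned by each known family, merge leaves where needed, and base its annotations and family estimate on the resulting groups.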